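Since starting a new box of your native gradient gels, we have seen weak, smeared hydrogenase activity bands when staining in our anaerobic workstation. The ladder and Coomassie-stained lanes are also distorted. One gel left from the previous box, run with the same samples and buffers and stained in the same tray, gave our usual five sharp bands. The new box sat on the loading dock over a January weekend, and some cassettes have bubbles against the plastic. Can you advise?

The new gels most likely froze on the dock. Freezing damages the matrix and pulls it away from the cassette, which explains the bubbles and distorted lanes. Your old gel shows that the samples, buffers and stain are fine.

1. Set the whole box aside. The damage is permanent, and even cassettes that look normal may run badly.
2. Send us the order and lot numbers, with photos of the bubbles and your comparison gels, to request a replacement.
3. Arrange midweek delivery and store the gels at 2 to 8 °C, away from the refrigerator's back wall.
4. Check one replacement with ladder and a known active extract.

If you can't wait, a homemade 7.5% native gel usually resolves hydrogenases well, although band positions will shift.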